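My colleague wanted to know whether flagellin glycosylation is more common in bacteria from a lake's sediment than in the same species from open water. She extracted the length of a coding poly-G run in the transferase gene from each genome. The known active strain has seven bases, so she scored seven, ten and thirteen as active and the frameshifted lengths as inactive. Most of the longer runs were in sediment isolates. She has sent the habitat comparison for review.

The comparison depends on untested alleles. Ten and thirteen preserve the frame but add glycines, and just one can abolish a transferase's activity. Because these alleles cluster in sediment, they could create a false habitat difference. Mark them unresolved, and report each habitat as a range from active/total to (active + unresolved)/total. Evidence beyond one enzyme is lacking, so check by mass spectrometry of flagellin from several independent isolates per length, with tracts reconfirmed and active and frameshifted controls included. Count a length as active only once it consistently yields the modification.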